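Growing a population under a handicap favours whichever members get around it. I have met this twice in today's reading.

A deletion can appear to rescue heat-sensitive yeast when the cells have really regained their unstable protein, possibly through a compensating mutation selected during growth. Agreement among independent isolates is little protection, because every isolate faces the same pressure.

In dividing cells that continuously make a DNA base editor, the edited fraction can fall after about three weeks, although edits are permanent. Possibly the editor is toxic, and cells with little activity pull ahead. Either way, the population measured may differ from the one built.

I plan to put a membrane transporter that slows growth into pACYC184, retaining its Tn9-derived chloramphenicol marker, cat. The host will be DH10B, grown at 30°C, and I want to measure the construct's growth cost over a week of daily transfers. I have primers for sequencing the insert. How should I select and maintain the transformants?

A week of costly growth is ample opportunity for takeover. The transporter is my equivalent of the faulty protein or active editor, and cells that coped better would make it seem cheap to carry, even in several clones at once.

Neither parallel tells me which change to seek. That comes from pSU8 and pSW vectors with difficult inserts, where 25–40 µg/ml chloramphenicol can select host IS10 just upstream of cat, probably increasing resistance. Their backbones gain 1.3 kb with the insert intact. DH10B can supply IS10, but for my vector and insert this is only a suspicion.

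I'll select at about 10 µg/ml from the outset, provided untransformed cells fail to grow. To test the suspicion, I'll passage cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days, and compare digests with the starting DNA and a stable control plasmid. If a backbone enlarges, I'll sequence across the cat promoter and restart from an unaffected clone at the lower dose.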